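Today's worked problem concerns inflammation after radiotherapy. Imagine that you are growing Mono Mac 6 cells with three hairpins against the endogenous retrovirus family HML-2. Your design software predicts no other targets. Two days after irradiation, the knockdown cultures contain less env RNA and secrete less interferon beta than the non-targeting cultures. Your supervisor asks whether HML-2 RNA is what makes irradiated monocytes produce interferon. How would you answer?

You first need to know what else went down. Retroviral double-stranded RNA can activate interferon and NF-κB, and those pathways can drive retroviral promoters. Turn down one family and you may turn down several, even with no shared sequence. Your software only looks for matches, so it cannot warn you.

The most important step is to choose about five other families because they are expressed or inducible in your cells. Include distant ones. Without expression data, HERV9NC, HERV4 and HERVK3 are sensible starting points in human monocytes.

Next, align each family's copies, cluster them, and put primers in each cluster's least variable region. Confirm that they cannot amplify HML-2.

Run these assays on the same plate as env. Test the hairpins individually, in resting and irradiated cells, with controls lacking reverse transcriptase.

Then subtract the reference genes' mean Ct from each family's Ct, and subtract the corresponding difference for non-targeting cells. That is ΔΔCt, and 2^(−ΔΔCt) tells you how much remains. A family is spared only if its confidence interval excludes a meaningful fall.

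Now answer your supervisor. If the others hold steady, the knockdown is specific among those tested. If they fall, attribute the interferon loss to reduced expression of several families after targeting HML-2.

To see whether double-stranded RNA is involved, immunoprecipitate it and quantify each affected family against input. Use strand-specific reverse transcription too, because ordinary assays merge the strands, and antisense env can be several times as abundant as sense.

Finally, the evidence for this spread is narrow, feedback has not been demonstrated, and off-target silencing remains possible. Agreement between hairpins argues against off-target silencing but leaves feedback open. One reasonable, unvalidated test is to block interferon or NF-κB signaling in control cells and restore it in knockdown cells. Feedback predicts that the other families will fall in the first case and recover in the second.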